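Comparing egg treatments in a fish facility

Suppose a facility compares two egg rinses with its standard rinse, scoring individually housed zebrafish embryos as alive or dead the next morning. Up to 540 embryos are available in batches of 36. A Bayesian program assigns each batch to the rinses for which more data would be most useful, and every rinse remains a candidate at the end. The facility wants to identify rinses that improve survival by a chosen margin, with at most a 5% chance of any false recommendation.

Size the first stage before tuning any stopping rule. Simulate equal survival under all rinses, with dropping active and the total fixed, and enlarge the first stage one batch at a time until familywise error is at most 5%. This presumes that a single-stage design has adequate power and error to spare. Otherwise, revise the size or margin.

To simulate dropping, assign Beta(1 + alive, 1 + dead) posteriors. Let P be the probability of the likeliest statement about which rinses beat the standard by the margin. For each permitted set of rinses, average the updated P over the next batch's beta-binomial outcomes and subtract the current P. Continue the set with the greatest gain.

Fixing the total is insufficient by itself, probably because a rinse dropped after a lucky start keeps its flattering estimate. This mechanism is untested, but can be examined in simulated false recommendations.

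Afterwards, check power. Then replay both scenarios, stopping when the gain is at most a threshold, and select the largest threshold satisfying both targets. Confirm the design with new simulations.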